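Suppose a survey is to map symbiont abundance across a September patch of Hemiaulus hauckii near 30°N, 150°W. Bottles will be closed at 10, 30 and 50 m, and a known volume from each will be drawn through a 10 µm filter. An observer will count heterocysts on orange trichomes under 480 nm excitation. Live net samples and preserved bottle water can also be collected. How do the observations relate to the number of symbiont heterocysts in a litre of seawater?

Let H be hosts per litre, p the fraction occupied and m the mean number of heterocysts per occupied host. The concentration sought is

A = H × p × m.

An observer detects only some fraction d of those heterocysts, so filtering V litres gives an expected count of

C = V × H × p × m × d.

The usual result, C/V, equals A only when d is one. In these blooms, the symbiont can fluoresce red and be invisible on filters, so d can be near zero while p is near one. This is known from informal observations, and its cause is unresolved. A zero count cannot distinguish small p from small d, and filtering more water does not separate them. Orange symbionts in another species say nothing about d in this one.

We therefore need p and m independently of colour. Collect live cells by towing a 35 µm net vertically through the upper 50 m. At sea, crush them slightly on glass and tease the contents apart, since most intact cells conceal the red form. Search for trichomes with heterocysts under transmitted light and epifluorescence that passes red, scoring negatives only after dispersal. If k of n cells are positive and contain h heterocysts altogether, then p = k/n and m = h/k.

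To test the filter, split the fresh sample and score about 30–50 cells from several chains in each condition: filtered, intact on glass and crushed.

The tow supplies no volume-based count, so H must come from bottles. Settle 50 ml of formalin-preserved water, count hosts on an inverted microscope and multiply by 20. First confirm that p and m are similar across the sampled depths, then try H × p × m as an estimate, assuming that net-caught cells represent the bottles.

If crushing reveals nothing extra, use C/V. If k is zero, report none detected among n cells. If crushing exposes missed symbionts, report the product, with its assumption.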